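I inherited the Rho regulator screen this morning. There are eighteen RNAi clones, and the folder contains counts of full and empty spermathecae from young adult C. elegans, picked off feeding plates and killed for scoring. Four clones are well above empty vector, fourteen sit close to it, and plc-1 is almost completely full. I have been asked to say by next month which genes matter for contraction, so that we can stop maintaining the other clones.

The four can go forward, along with any clone that left embryo fragments. But what do I know about the fourteen? Only that embryos didn't accumulate while the worms could crawl. A knockdown like that can still fail most transits in a worm held still, perhaps because the body wall had been doing some of the pushing. If so, recounting would just give me the same reassuring answer. I need movies before I discard anything.

I'll begin with paralogs and pathway partners of the four. Whatever I haven't filmed by the deadline gets marked unresolved.

I'll put live young adults on 5% agarose pads with 0.05 µm polystyrene beads. Empty vector goes first, because if those worms don't nearly always finish, my mounting needs fixing. I want the first ovulation, or the third at the latest, at one frame a second until the embryo leaves or 30 minutes pass. DIC should do, unless I want GCaMP for calcium.

Each embryo either gets through, stays behind a shut valve, slips back into the gonad arm, or stays despite an open valve. The last three are failures, and I mustn't lose them by analyzing only completed events. I'll mark the start of entry, distal neck closure, valve opening, and valve closure behind the embryo. Successive differences give entry, dwell and exit times, with dwell negative if the valve opens early.

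How many worms do I need? With failure rate p, all n look fine with probability (1 − p)^n. Five would miss a 60% defect about 1% of the time, but a 30% defect about 17%. I'll accept five for severe defects and go to at least ten after anything unusual.

Then I'll run Fisher's exact test on failures against matched mounts and compare the timings. A clone goes only if both assays are clean, and even that could reflect weak RNAi. I'll show both results, since the four might merely be slow. The movement explanation is untested and the pad itself could matter, so I'll call any new hits "defective under immobilization."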